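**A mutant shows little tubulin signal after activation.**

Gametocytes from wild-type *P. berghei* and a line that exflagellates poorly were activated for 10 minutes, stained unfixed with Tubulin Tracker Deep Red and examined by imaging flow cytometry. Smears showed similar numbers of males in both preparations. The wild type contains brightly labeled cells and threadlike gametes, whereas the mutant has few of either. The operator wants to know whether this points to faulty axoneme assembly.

The cells in question are activating males, a stage that this dye labels directly. Misleading darkness is a concern in intact ookinetes at around 24 hours, where poor entry can conceal the array and a short lysophosphatidylcholine treatment uncovers it in some cells. That stage is not involved here, and the bright wild type shows that the stain works. Read the result as a likely assembly defect and follow it up routinely, with no permeabilization added.

1. Make fresh staining buffer from PBS, 0.01% BSA, 0.4 mM sodium bicarbonate, 2 mM glucose and 2 mM HEPES.
2. Activate independent preparations of both lines together, matching medium, temperature and timing. Check by brightfield that the mutant cells round up and emerge, since failure to activate would also leave them without axonemes.
3. Label in the buffer for 45 minutes at room temperature, using Tubulin Tracker diluted 1:2000 and Cy3 anti-P25 to mark activated females. Unfixed cells can keep developing during labeling, so hold the interval before acquisition constant.
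4. Exchange into Dulbecco's PBS lacking calcium and magnesium, strain at 40 µm and collect images at one laser setting.
5. Set aside the P25-positive females and select candidate males by brightfield size and shape, without requiring tubulin fluorescence. P25-negative events include other cells, so interpret the counts alongside the male counts from smears.
6. Report the frequency of labeled cells and whether their signal is diffuse, focal or arranged in axonemes. Compare these findings with exflagellation counts.
7. Verify the defect by electron microscopy or by anti-tubulin staining after fixation.

The dye's behavior across stages has not been the same in every laboratory, so inspect wild-type males in each run. If they label well while activated mutant males repeatedly lack axonemal staining, impaired assembly is the appropriate working conclusion.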